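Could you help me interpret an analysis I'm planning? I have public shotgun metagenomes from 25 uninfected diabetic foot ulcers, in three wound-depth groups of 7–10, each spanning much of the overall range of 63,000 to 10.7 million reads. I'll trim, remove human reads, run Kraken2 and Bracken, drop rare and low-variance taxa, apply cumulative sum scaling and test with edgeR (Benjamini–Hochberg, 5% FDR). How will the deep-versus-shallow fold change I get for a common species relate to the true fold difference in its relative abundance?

A common species should be measured adequately even in the smaller libraries. At 1% abundance, 63,000 classified reads would give about 630 counts, with roughly 4% sampling error. Even if host removal left only a tenth of those reads, the error would be about 13%, well below the usual variation between ulcers.

The main concern is whether the 170-fold range in library size lets normalization create a group difference. Cumulative sum scaling uses the lower part of each sample's count distribution, which shifts as deeper sequencing detects more rare taxa. To manufacture a twofold change, the resulting error would need to differ about twofold between groups. Since every group spans much of the sequencing range, it should mostly add scatter. Moreover, edgeR by default recalculates library sizes from the supplied table, so a constant scaling applied to each sample largely cancels from the fold change. Prescaling does distort the count precision that edgeR assumes, but this matters more for sparse taxa and P values than for a common species' effect size.

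The other concern is the denominator. Filtering makes abundance relative to the retained taxa, which changes little if they hold nearly all microbial reads. If TMM factors are also applied, the reference becomes the bulk of relatively stable taxa. This could shift the estimate if one organism dominated a whole group, but nothing given suggests that, and comparison with plain Bracken proportions would reveal it.

The reported fold change should therefore approximate the true deep-versus-shallow ratio of mean relative abundance, without systematic inflation or reversal from the unequal libraries. A true fourfold difference should appear near a log2 fold change of 2, although with 7–10 ulcers per group the estimate could easily be off by roughly twofold and might miss the FDR threshold. It describes community share, not absolute bacterial load.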